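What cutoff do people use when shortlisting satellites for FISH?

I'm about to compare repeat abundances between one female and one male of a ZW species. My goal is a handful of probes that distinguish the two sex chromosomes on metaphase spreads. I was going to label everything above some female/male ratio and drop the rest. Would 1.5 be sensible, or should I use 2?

You will be scoring spreads, where position matters, but filtering on totals that contain no positional information. Either cutoff would discard a family with equal clusters on opposite arms of Z and W. You could also lose a strong W cluster diluted by autosomal copies, while keeping an autosomal variant carried by your female. Admittedly, each case leans mostly on one satellite in one frog. The gain from sequencing more animals is unsettled, and it could never reveal a purely positional difference.

Start with your highest ratio and two or three highly or moderately abundant families near 1, without overlooking the most abundant. Hybridize to several individuals per sex, including your sequenced pair, and look for repeatable Z/W differences in location or brightness.

When adding biased families, take the most abundant in each direction first. Your cutoff of 2 is useful for retaining rare candidates, along with those lacking male reads, since these deliver W-exclusive probes in at least one fish.

If only the biased probe works, pursue more like it while keeping the others listed. If an unbiased one works or the top hit is autosomal, set aside a sizable share of probes for abundant families with no ratio cutoff.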